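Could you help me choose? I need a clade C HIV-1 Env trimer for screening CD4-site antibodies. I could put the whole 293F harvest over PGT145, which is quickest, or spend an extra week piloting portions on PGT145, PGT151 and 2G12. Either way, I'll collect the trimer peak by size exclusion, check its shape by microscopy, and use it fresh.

Aggregates are the usual worry, but your size exclusion deals with those on either route.

What matters more is that your first option commits you to a subset without showing what it excludes. Purification losses are often uneven, so they change composition along with yield. Washing salt from soil minerals, for example, also carries off some of the carbon that the analyst hopes to measure.

Your column wash could similarly carry off the trimers that display the CD4 site best, and you might then dismiss good antibodies as poor binders.

Although PGT145 binds the apex, its selection reaches distant epitopes, probably via glycosylation, while leaving a perfectly native appearance. CD4-site and V3-glycan binding are lower than with PGT151 or 2G12 in one clade C trimer, and yours may or may not follow suit.

Take the extra week. Keep size exclusion identical, load equal amounts on the surface plasmon resonance chip, and examine each major epitope cluster. Include VRC01, and commit the remaining harvest to the column that best retains its binding.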